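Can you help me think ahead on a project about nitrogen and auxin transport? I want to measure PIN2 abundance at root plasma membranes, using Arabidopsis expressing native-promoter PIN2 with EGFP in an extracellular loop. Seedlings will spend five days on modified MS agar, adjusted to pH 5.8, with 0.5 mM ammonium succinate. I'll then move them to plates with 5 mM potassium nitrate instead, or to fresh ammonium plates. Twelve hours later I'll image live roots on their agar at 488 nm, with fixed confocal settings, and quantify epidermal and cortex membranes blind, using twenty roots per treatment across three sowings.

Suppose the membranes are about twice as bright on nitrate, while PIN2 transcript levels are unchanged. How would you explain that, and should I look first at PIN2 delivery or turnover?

Once this PIN2 reaches the plasma membrane, its EGFP faces the cell wall and experiences apoplastic pH. With a pKa near 6, it is already substantially protonated and dim there. On ammonium, the root exports protons and keeps it dimmer still. After transfer to nitrate, proton-coupled uptake raises the surrounding pH, and existing EGFP molecules brighten almost as soon as that happens. Adjusting the agar to pH 5.8 does not hold the root surface there, and imaging on the same agar preserves twelve hours of local change.

The shift required is small. A rise from pH 5.2 to 5.6 takes the fluorescent fraction from roughly 14% to 28%, doubling brightness without adding protein. That is well within what these nitrogen sources could produce. Unchanged transcripts fit this explanation as well as they fit altered trafficking.

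The likeliest explanation is therefore relief of acid quenching, and neither delivery nor turnover should come first. Instead, equilibrate roots from both treatments for a few minutes in the same well-buffered, near-neutral solution and image again. Rapid convergence, reversible on acidification, would identify pH as the cause. Trafficking experiments become worthwhile if a difference persists and is confirmed by PIN2 immunostaining or a reporter tagged in the cytosolic loop.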